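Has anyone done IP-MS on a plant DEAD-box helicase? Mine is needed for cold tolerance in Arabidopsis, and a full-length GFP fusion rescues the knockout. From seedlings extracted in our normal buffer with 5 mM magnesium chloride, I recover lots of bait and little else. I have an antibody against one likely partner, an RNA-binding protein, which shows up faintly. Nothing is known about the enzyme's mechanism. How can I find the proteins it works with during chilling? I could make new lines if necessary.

Keep the line you have. These helicases can let go of partners during ATP turnover, so let complexes assemble in the plant and try arresting them during extraction. Hydrolysis depends on magnesium, which you can chelate.

People often suggest a motif II E→Q line, by analogy with Vasa. That could cost months and leave you with a poorer bait. Even a mutant that has lost ATPase activity and locks onto RNA can bind its protein partners less well.

1. Grind chilled seedlings in liquid nitrogen, alongside a GFP-only control, and split each powder three ways.
2. Make a base buffer of 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Check that your beads tolerate the reductant.
3. Extract the first portion in base buffer with 1 mM EDTA and no magnesium or ATP. Give the second 5 mM magnesium acetate instead. Give the third magnesium plus ATP or AMP-PNP.
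4. Clear the extracts, bind for one hour at 4°C, and wash three times, each in its own buffer. The first sample needs EDTA throughout.
5. Blot for your candidate, divide its signal by recovered bait, and see which buffer enriches it most over the control. If the antibody disappoints, compare bait-specific bands by silver staining.
6. Send conditions both with and without nucleotide for MS. Some partners require it and others are dislodged by it, so one candidate cannot choose for them all.
7. Verify hits by reciprocal IP of endogenous proteins and pull-downs with purified helicase. A longer list may include more background.
8. Switch to a mutant only if it recovers partners better than wild type side by side.

The case for EDTA rests on very few helicases in insect cells, so let your pilot decide. Skip chelation if you are after ribosomes or other complexes that need divalent metals, and put magnesium back for activity assays.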